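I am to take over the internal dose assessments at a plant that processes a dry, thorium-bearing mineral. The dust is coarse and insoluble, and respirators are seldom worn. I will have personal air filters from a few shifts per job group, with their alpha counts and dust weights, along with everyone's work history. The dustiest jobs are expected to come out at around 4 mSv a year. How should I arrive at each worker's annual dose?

Concentration times air breathed gives me an intake, but I can't stop there. In historical mineral sands work, bioassay implied intakes several times those assigned from job-group air sampling. Samplers missing coarse dust might explain that, or the lung model might. Which intake is right isn't established, so at 4 mSv I need a cross-check.

First I'll make the cheap corrections, without assuming that they close the gap.

1. I'll use arithmetic group means, since geometric means understate cumulative intake. I'll review groups whose geometric standard deviation reaches 2.5 and sample highly exposed workers repeatedly.
2. I'll estimate percentage alpha loss as 30.3L − 4.90L² + 0.283L³, with dust loading L in mg/cm², and divide each result by (1 − loss/100).
3. I'll check that the sampler and breathing rates suit the jobs. If not, I'll first try an inhalable sampler, with 1.2 m³/h for light work or 1.7 for heavy work.

Then comes the comparison that matters most.

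4. I'll predict urinary thorium from the corrected records. If it should be detectable, I'll get two or three 24-hour urines each from about five highly exposed workers and from unexposed controls, for ICP-MS.
5. I'll divide background-corrected daily excretion by the ICRP model prediction for 1 Bq/day over each worker's exposure period, giving intake in Bq/day. For heavy work I'll start with Type S absorption, a 10 µm activity median aerodynamic diameter, nose breathing and 1.7 m³/h.
6. I'll repeat this with 5 and 15 µm, mouth breathing and other dissolution rates. Finer dust or mouth breathing shrinks the intake gap but raises dose per becquerel, and slower dissolution especially raises urine-based dose.

I won't borrow a multiplier from another plant. If the estimates roughly agree, I'll recheck occasionally. If bioassay is lower, I'll examine respirator use and solubility before reducing doses. If it is consistently higher, I'll tighten dust controls and investigate the samplers and particle size.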